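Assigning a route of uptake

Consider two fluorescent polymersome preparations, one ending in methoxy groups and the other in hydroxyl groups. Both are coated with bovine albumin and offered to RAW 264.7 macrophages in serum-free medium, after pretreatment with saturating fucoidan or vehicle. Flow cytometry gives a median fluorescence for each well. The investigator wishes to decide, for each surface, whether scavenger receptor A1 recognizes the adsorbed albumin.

First measure what fucoidan does to each polymersome without albumin. Under these conditions it can increase bare-particle uptake across surface chemistries, so coated samples alone may understate blockade. For bare and coated particles in every replicate, calculate R by dividing background-subtracted fluorescence with fucoidan by that with vehicle. Then judge the coated R against the bare R. A bare rise with a coated fall supports albumin recognition, while similar rises give no evidence of it. A bare rise with no coated change may mean concealed blockade. Evidence for this enhancement is narrow, so measure it each time.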